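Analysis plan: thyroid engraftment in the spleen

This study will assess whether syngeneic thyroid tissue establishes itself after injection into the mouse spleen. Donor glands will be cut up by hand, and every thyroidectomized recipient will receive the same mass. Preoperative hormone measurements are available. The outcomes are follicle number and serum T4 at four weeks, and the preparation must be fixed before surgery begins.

Fragments will be as large as can be injected safely, about 0.7 mm, and delivered through a 20G needle. They deform through its slightly narrower bore and need no further trimming. Bleeding in pilot animals will prompt a change to 0.5 mm and 23G.

Finer mincing would aid oxygen diffusion, but perfusion returns in roughly two days, and 0.2 mm fragments tend to disappear, probably from cutting injury. Because the evidence is sparse and inconsistent across laboratories, we will first verify follicle survival across sizes at equal mass.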